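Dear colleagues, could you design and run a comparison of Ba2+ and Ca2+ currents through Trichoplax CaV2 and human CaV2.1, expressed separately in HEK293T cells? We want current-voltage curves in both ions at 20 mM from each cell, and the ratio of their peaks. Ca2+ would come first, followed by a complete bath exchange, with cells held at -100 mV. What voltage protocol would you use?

Mixtures of these ions can give anomalously small currents, but your complete exchange takes care of that.

The harder issue is that each half of the ratio comes from a long sequence of stimuli. If repetition weakens the response under only one condition, the error doesn't cancel, and the ratio depends on when you happened to read it.

In your comparison, the unstable condition is Trichoplax CaV2 in Ba2+. An ascending series would under-read its later steps and probably shift its peak negative. Ordinary protocols also give a drifting ratio of roughly four, surprisingly high for a decaying current, which would suggest a large species difference.

This channel's Ba2+ current declines pulse after pulse, by an unknown mechanism, even with 60 s at -100 mV between pulses. We'll prevent that with a 50 ms prepulse to -200 mV leading directly into every test step. Steps will last 200 ms, span -50 to +80 mV, and come 30 s apart. We'll choose cells with about 100 pA in Ca2+ to limit voltage error after the switch, and monitor leak. Both ions and both channels will get the identical prepulse, with which you should expect ratios near 1.5.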